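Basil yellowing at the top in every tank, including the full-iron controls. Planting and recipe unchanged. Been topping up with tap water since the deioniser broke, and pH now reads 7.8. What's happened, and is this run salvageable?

Bicarbonate in the tap water has almost certainly raised the pH and made iron unavailable, since Fe-EDTA becomes unreliable above about 6.5.

Replace all the solutions using bought or borrowed purified water, at pH 5.8. Failing that, acidify tap water with dilute nitric or sulphuric acid and check daily, as the pH rebounds. Fe-EDDHA in the iron-fed tanks helps if it stays high. New growth should green within a week. If it doesn't, check the iron stock and look for brown, soft roots.

The plants should recover, but your controls have now been deficient too, so treat this run as a pilot. For publishable comparisons, resow now. To confirm the cause meanwhile, paint one yellow leaf with dilute iron chelate and watch for greening over several days.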